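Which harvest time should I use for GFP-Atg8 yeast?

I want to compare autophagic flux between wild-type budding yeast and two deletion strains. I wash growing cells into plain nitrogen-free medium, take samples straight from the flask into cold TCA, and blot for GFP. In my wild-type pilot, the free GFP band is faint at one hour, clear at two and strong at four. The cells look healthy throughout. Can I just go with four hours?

Yes, provided the bands are within your detector's linear range and the deletion strains also stay viable.

Choosing a time from wild type alone causes trouble when you block lysosomes with a drug and count the reporter puncta that accumulate. The drug can create puncta unrelated to autophagy, which inflate the apparent flux. In that assay, you run an autophagy-null strain through the pilot and keep the exposure shorter than the time at which it begins responding.

Your living cells see only nitrogen-free medium. There is no inhibitor whose side effects could build up, and so no drug exposure to cap. Free GFP appears because a working vacuole digests the Atg8 part of the fusion while the GFP resists digestion. You can use the ordinary procedure.

1. Grow all three strains, carrying the same reporter construct, to a similar density in log phase.
2. Take a starting sample, wash the cells into starvation medium, and harvest at four hours. A two-hour sample is useful if you also want to detect a delay.
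3. Check viability at the last harvest, because strains with autophagy defects tolerate starvation poorly.
4. Process equal amounts of cells identically, run the strains on the same gel, and image without saturating either band.
5. Subtract background and calculate free GFP/(free GFP + GFP-Atg8) for each lane.
6. Repeat with three independent cultures per strain, and compare the fractions, showing each replicate and the uncertainty of the differences.

An atg1 deletion makes a conventional negative control lane, but you do not need a time course of it to choose your harvest.

Describe the result as relative delivery and breakdown of the reporter over four hours. If a deletion lowers the fraction, the defect could lie in autophagosome formation, fusion or vacuolar digestion, and locating it will take a separate experiment.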